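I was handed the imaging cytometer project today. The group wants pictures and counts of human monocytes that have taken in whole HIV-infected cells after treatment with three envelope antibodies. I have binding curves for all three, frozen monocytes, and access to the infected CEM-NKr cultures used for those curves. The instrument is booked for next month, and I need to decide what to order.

What has to happen before there is anything to photograph? A monocyte must close its membrane around another cell. CEM-NKr is larger than the monocyte, so I could get excellent binding and no engulfment, and a camera cannot rescue that. I'll order blood for primary CD4+ T cells, which are smaller.

I need negative selection, 48 hours of phytohemagglutinin, and harvest three to four days after infection. I needn't chase high infection, since 10–40% p24-positive viable cells will do.

Each sample gets 30,000 targets and antibody for half an hour at 37°C, followed by 90,000 dyed monocytes for three hours. I'll stain surface CD3 before fixing and permeabilizing for p24. Antibody-free samples will set my threshold, and I'll subtract the irrelevant isotype's percentage of p24-positive monocytes from each test value. Images should then help separate enclosed cells from small specks of virus or debris, while CD3 flags targets stuck outside.

Size is only the likely explanation, and experience elsewhere is mixed. My first session will therefore include the line beside primary targets, so I can check for myself.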